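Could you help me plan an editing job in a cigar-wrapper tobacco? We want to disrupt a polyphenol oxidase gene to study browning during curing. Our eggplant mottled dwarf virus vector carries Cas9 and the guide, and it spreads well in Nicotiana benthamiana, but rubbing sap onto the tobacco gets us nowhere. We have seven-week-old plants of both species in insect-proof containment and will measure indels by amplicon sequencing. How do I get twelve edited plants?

Graft a healthy N. benthamiana shoot onto a tobacco rootstock, heal for a week, then inoculate the scion. Putting tobacco on top seems sensible because growing shoots import phloem sap, but expect about three times more editing with tobacco underneath, probably through wider infection. The evidence is limited, so check both orientations in your cultivar.

Regenerate from the most edited young, symptomatic rootstock leaves. Expect an edited plant fraction about half the leaf indel frequency, apparently because infected cells regenerate poorly. If leaves read 50%, raise 12/0.25 = 48 plants, plus a margin.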